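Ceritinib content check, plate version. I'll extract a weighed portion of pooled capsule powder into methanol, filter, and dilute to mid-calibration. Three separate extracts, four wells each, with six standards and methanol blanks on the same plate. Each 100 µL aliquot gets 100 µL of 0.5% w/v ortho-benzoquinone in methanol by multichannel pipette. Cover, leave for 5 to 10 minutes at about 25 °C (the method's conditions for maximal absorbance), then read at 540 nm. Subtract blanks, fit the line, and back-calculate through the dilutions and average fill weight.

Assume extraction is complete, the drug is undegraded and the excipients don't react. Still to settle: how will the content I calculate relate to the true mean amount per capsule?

The 5 to 10 minute window is at maximal absorbance, so colour should be near its plateau and insensitive to seconds of pipetting lag. Reagent is roughly 23 mM in the well, a large excess over drug at ordinary colorimetric levels. Standards and samples also share the reagent batch, temperature and read, so small deviations move both together and cancel in the calibration. Bias would need samples treated systematically differently from standards, and they aren't.

Calculated content should therefore match the true mean per capsule within ordinary weighing, pipetting and reading error, roughly a few percent. Average the four wells per extract, then report the mean and SD of the three extracts.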